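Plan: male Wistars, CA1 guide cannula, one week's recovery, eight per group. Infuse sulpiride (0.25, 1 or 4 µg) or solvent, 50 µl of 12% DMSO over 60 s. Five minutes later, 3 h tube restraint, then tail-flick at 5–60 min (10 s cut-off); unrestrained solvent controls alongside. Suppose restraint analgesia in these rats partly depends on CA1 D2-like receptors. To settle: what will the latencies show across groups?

I'd expect a local D2-like blockade to reduce restraint analgesia, but first I need to consider what the infusion itself does. Fifty microlitres is roughly the volume of an entire rat hippocampus on one side, and about a hundred times the usual 0.5 µl. Delivered in a minute, it cannot stay in CA1. It will tear and compress tissue, raise intracranial pressure, and escape up the track and into the ventricles. Sulpiride will reach distant sites, while the intended target is damaged. Solvent controls share that injury, but they cannot restore the circuit I want to test.

I also wonder about the DMSO, which can affect membranes and nociception. At 12% in 0.5 µl, it is a small exposure that a matched control handles reasonably. Here it amounts to 6 µl of neat DMSO in a strongly hyperosmotic bolus, adding to the damage.

As written, I expect erratic latencies in all groups, including unrestrained controls, with some rats lethargic, neurologically impaired or reaching the cut-off for reasons unrelated to analgesia. Restraint may still raise latency through other pathways, but an orderly sulpiride dose response is doubtful, and any that appeared could not be assigned to CA1.

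I would check whether 50 µl is a transcription error and infuse no animals until it is corrected. With the same doses in 0.5 µl over 60 seconds, and solubility and placements confirmed, I would expect restrained solvent rats to have the longest latencies, with sulpiride lowering them dose-dependently towards, but probably not to, the unrestrained level.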